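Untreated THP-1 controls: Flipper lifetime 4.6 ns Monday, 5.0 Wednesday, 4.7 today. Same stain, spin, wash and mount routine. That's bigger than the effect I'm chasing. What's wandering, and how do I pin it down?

I'd suspect sample temperature first. Flipper lifetime falls as membranes warm, and a small mount quickly follows the room or stage. Use buffers at the imaging temperature, allow ten minutes to equilibrate, and measure inside a dummy mount.

Next is the culture, since THP-1 membranes can change with density and time since feeding. Split to the same density 24 hours beforehand, aiming for about 0.5 million per ml at harvest. Then consider the mount, where cells settle, get squashed or lose water to evaporation. Use a covered chamber and a fixed interval from staining to imaging. Instrument or fitting drift is less likely, but easy to check.

First refit all three days with identical settings and plasma membrane masks, and compare them with your feeding records. Then spend one session on three separate preparations from one flask, following one for 30 minutes and then changing its temperature by a few degrees. Scatter between preparations implicates handling, a time trend suggests settling or dye uptake, and the temperature step shows whether room swings could explain 0.4 ns. If all are small, compare dense and freshly split cultures.

Measure fluorescein at high pH daily (about 4.0 ns) to catch instrument drift. Even if some wander remains, you can resolve a smaller effect by interleaving treated and control samples from one flask and analysing the differences within each day.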